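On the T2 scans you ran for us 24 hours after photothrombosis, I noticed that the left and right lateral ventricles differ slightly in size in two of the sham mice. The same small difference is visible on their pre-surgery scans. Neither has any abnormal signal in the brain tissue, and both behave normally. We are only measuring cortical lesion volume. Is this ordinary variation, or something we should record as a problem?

This is ordinary variation. Slight asymmetry of the lateral ventricles is common in healthy mice, and its presence before surgery shows that the sham procedure didn't cause it. With normal tissue signal and behaviour, there is no reason to exclude or rescan either animal.

- Keep both in the sham group and measure cortical lesion volume as planned.
- If you want a record, "mild ventricular asymmetry, present at baseline, unchanged" is enough.
- When tracing, keep the ventricles out of any threshold mask, since cerebrospinal fluid is bright on T2 and can be counted as lesion.

I would only look again if a ventricle enlarged markedly between scans or an animal developed a domed head or abnormal behaviour.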